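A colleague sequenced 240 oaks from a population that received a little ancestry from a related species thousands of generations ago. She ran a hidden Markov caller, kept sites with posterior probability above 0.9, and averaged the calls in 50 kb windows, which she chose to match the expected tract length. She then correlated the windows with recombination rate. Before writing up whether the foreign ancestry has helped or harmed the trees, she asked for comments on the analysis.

Tract length does not establish the resolution of this map. When introgression is ancient and sparse, another caller given the same trees may draw a substantially different pattern across tens or hundreds of kilobases. Close agreement may take several megabases. Averaging over trees does nothing for tracts too short to be called in any of them.

Her correlation could even have the wrong sign. Selection against foreign ancestry makes it positive, but the long tracts in regions of low recombination clear a 0.9 cutoff more easily, dragging it downward. Harmful ancestry could thus appear helpful.

The essential revision is to add other callers and to build, from each, a mean-posterior map and maps at several cutoffs. She should interpolate these and recombination onto one regular grid, logging the rates if they vary widely and using genetic distance if she wants to discuss timing. In place of windows, which mix scales, she should take the maximal overlap Haar wavelet transform of every chromosome.

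At each scale, variance is the mean squared coefficient, and ρ is the mean product of two signals' coefficients divided by the square root of the product of their variances. Chromosomes long enough to contain the scale are weighted by length, and dropping one at a time gives jackknife errors.

Her first figure should show ρ between ancestry maps against scale. The megabase guideline rests on thin evidence from outside oaks, so this figure must set her limit. Her second should show each map against recombination. Multiplying ρ by √(pq), where p and q are the scale's fractions of each signal's variance, gives its part of the overall correlation, with among-chromosome and residual scaling terms completing the sum.

A claim of selection needs to withstand changes of caller and cutoff, plus a check on gene density. At dependable scales, ρ² then roughly bounds selection's share of variance from below. Negative fine-scale values could be real, but remain suspect even when repeated, since callers may share a blind spot.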